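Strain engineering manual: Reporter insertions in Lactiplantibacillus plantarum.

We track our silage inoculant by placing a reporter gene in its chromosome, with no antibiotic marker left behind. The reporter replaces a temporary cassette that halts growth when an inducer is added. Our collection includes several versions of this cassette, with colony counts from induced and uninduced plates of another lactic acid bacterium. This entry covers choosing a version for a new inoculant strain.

1. Establish each version's exact repressor, promoter, ribosome binding site, and inhibitory gene sequence. A single residue can decide the outcome. For example, Xyl-S/fst-sm works in Streptococcus mutans with either XylR(A7T) or XylR(A7S), but in S. gordonii the former is about a thousandfold stronger and the latter is practically inert. This single-strain evidence does not identify the best allele for L. plantarum.

2. Look for a corresponding antitoxin in the inoculant, because it could cancel the selection.

3. Integrate several versions in parallel at the planned reporter site. Counts from the other species may conceal their differences.

4. Plate serial dilutions of several clones per version, and calculate R by dividing uninduced by induced CFU/mL. Choose one with R of 1,000 or higher and normal growth without inducer, since leaky versions enrich for suppressors.

5. Treat R near one as failure, because almost every colony would retain the cassette. Move to another version, and assay a second site to learn whether position or host is the obstacle.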